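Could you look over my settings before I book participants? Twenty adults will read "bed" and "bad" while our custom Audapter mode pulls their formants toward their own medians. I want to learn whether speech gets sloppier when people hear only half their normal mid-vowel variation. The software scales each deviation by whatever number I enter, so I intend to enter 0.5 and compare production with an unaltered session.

Recorded feedback from this mode keeps roughly half its mid-vowel deviation even at gain 0, so treat zero as partial attenuation. My own guess is that live tracking and filtering add errors that are large beside such small deviations. Pilot gains 0 and 1, saving microphone and headphone audio. Express F1 and F2 in cents from each speaker's baseline vowel median, and divide that speaker's mean heard distance by their mean produced distance. If zero gives about 0.5, replace your planned setting with a gain near 0, and verify the ratio before booking everyone.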